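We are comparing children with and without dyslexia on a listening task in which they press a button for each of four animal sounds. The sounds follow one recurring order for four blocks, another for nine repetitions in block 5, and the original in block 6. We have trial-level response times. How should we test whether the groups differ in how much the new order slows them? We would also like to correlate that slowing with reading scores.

Separate being thrown by the change from getting used to it. Two groups could be equally disrupted at first, yet the quicker adapters would show less slowing over nine repetitions. Lingering slowness in block 6 would shrink a conventional score further by inflating its baseline.

Choose a window of two repetitions beforehand, starting after trial 2 if predicting a sound requires the previous two. Graph each group's median correct response times, repetition by repetition, through blocks 4 to 6. Then compare the groups on three measures.

1. Initial cost is block 5's early median minus the median at the end of block 4. Use block 4's matching early window if breaks affect speed.
2. Adaptation is the drop from the early to the final window of block 5, minus the corresponding drop in block 4.
3. Recovery is the change across block 6, whose first three repetitions should never serve as baseline.

Adjustment within two or three repetitions is suggested by sparse adult eye-movement evidence, so check the children's curves and give whole-block costs as well. Short windows are noisy, so establish split-half reliability before correlating anything with reading.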